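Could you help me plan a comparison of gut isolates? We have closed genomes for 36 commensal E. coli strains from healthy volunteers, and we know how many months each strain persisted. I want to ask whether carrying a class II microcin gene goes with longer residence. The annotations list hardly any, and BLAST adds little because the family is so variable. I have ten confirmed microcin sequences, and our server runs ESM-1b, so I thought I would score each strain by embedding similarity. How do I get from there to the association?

Your association depends on the strains scored as negative, and the distance metric can decide which those are. Use Manhattan distance on unnormalized vectors. Among tens of thousands of open reading frames (ORFs), the usual cosine similarity can miss a real microcin with every query, turning carriers into apparent noncarriers. It ignores vector length, which may be the reason, although that is untested.

1. Extract all ORFs of 30–150 residues in six frames, since gene callers can skip these genes.
2. Embed the ORFs and your full-length references with ESM-1b, averaging over residues. Do not scale the vectors. At unit length, Euclidean distance simply reproduces the cosine ranking.
3. For each reference q and ORF x, calculate d = Σ|qᵢ − xᵢ| and sort each genome's ORFs from smallest to largest. Euclidean distance should do about as well.
4. Before scoring your isolates, confirm that known microcins retrieve one another in the top five against a whole genome, excluding self-matches. A few hundred ORFs make too easy a test. The evidence is limited and labs report mixed results, so let this control settle the metric.
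5. Plot the 50 smallest distances for each query. Favor ORFs that rank first or second for several queries and stand apart from the rest.
6. Look for a double-glycine-type leader of 15–18 residues, hydrophobic residues at −4, −7 and −12 from the cleavage site, and roughly 12–26% glycine. Check nearby for a peptidase-containing ABC exporter and a membrane fusion protein. Many hits may be false.
7. Search for the exporter independently. A strain with an exporter but no candidate may carry an overlooked microcin, so mark it unresolved.

Enter "not detected" only after this exact pipeline passes the control. Then compare residence times, allowing for relatedness among strains, and see whether the answer changes when the unresolved strains are counted as carriers.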